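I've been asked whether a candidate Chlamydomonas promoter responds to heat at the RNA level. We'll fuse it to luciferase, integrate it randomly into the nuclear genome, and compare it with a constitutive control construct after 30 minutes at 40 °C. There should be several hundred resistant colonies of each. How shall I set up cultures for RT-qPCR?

I'll be calculating a ratio from a population whose members may not all be able to respond. If most are inert, both numerator and denominator can consist largely of background, and a real change shrinks toward nothing.

For me, the inert members would be resistant colonies with silent cassettes, often the majority in this alga. By mixing everything I might discard a good heat-responsive promoter. Pooled RT-qPCR can miss construct differences that luciferase picks up, probably through dilution. Still, the evidence is slim, other labs' findings vary, and extending it to induction is my own guess, so I need to check.

I'll array 160 random colonies per construct and read luciferase against the parent on duplicate plates, one heated and allowed to recover. That way I won't reject clones merely for being off before induction. If expressers are uncommon, I'll retest the top five per construct, then split each into heated and unheated cultures for separate extractions. Heated samples should amplify well clear of parental and no-reverse-transcriptase controls. I'll describe the result as induction among top expressers, and give the fraction expressing its own column.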